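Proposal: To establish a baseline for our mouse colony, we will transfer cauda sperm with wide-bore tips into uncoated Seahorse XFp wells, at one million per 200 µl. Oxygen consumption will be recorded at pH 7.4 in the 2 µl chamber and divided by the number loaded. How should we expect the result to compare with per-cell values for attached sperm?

Review: Pipetting damage is the usual fear with mouse sperm, but your wide-bore tips address that. My concern is that the cells are counted in one volume and measured in another. If a denominator includes individuals that the instrument never sensed, each appears to do less than it really does.

Attached sperm stay beneath the probe, whereas 99% of yours will be outside the chamber. Expect a weak signal from about 10,000 cells and a per-cell rate roughly 100-fold too low, which could be mistaken for poor respiration in the colony.

Attachment is unnecessary if you raise the load to about 8 × 10⁶ per well, putting 80,000 sperm in the chamber. This gives steady oxygen consumption and acidification, and a two-minute mix with a one-minute wait replaces the oxygen used in each three-minute reading. Verify that in the raw trace. When the run ends, count a well-mixed 10 µl from each well, and use twice the count per microlitre as your denominator.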